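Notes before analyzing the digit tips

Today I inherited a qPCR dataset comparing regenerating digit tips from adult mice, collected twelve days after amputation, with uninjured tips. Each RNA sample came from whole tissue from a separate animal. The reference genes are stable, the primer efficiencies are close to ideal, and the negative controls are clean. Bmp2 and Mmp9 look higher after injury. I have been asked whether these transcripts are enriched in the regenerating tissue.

These are adult mice, so their mature red cells have no nuclei. That settles a question I would have raised with adult newts, whose nucleated erythrocytes express BMP2, TGFβ1 and matrix metalloproteases and build up in blastema vessels. There, blood alone can lift a bulk signal. Results across labs are mixed, so anyone using such animals should check by assaying blood and purified erythrocytes and examining sections.

That mechanism doesn't apply to enucleated mammalian red cells. I have no reason to add an erythrocyte purification or a globin estimate, and I can proceed with the standard analysis.

For each animal, I'll average the technical replicates and subtract the mean reference Ct from the target Ct. I'll compare those ΔCt values between groups, treating the mouse as the unit of replication. The regenerating mean minus the uninjured mean gives ΔΔCt, and the fold change is 2^(−ΔΔCt), which I'll present with a confidence interval.

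If the increases hold, I'll report that Bmp2 and Mmp9 transcripts are enriched in regenerating digit tips.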